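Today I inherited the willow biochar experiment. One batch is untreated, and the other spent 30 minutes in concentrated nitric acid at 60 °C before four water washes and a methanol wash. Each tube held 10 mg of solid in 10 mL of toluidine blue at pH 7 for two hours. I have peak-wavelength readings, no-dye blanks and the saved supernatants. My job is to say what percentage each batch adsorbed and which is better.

The arithmetic is tempting, but the nitric acid batch needs a closer look. All that washing does not guarantee it has stopped shedding. Its soluble debris could shift the dye band to the red by 35 nm or so, probably through binding, and I would be crediting the solid with dye that is still in the liquid. Taking away a no-dye blank would not put the band back.

First I'll see whether that blank is brown. Whatever its color, I'll run complete spectra, subtract the blanks and overlay the results on dye alone. Do the maxima and shapes agree as closely as replicates do? Adding known amounts of dye to the solid-free blank will also tell me whether the response has changed. Little is known across feedstocks, so these spectra must decide.

A batch that passes gets 100 × (C0 − Cf)/C0, from control and final concentrations. A shifted batch gets a description of the leaching and shift, with no percentage or rank. I won't substitute its new maximum, where my calibration may not hold.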